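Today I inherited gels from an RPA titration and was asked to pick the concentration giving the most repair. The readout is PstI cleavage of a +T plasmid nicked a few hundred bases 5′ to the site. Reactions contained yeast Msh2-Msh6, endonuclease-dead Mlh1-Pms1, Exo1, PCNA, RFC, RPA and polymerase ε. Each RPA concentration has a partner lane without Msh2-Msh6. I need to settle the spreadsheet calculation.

Could unrepaired DNA be splitting? That happens when PstI nicks the insertion-free strand opposite a nearby Mlh1-Pms1 incision, and I would then need a blank omitting only polymerase. But this Mlh1-Pms1 cannot incise, and the original nick is distant. Polymerase ε also spares me the displacement that can inflate Msh2-Msh6-free lanes with polymerase δ, so I do not need F337A.

The partner lanes will do. I will compute 100 × fragments / (fragments + full-length linear DNA), subtract each partner's value, and choose the RPA concentration with the largest difference.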